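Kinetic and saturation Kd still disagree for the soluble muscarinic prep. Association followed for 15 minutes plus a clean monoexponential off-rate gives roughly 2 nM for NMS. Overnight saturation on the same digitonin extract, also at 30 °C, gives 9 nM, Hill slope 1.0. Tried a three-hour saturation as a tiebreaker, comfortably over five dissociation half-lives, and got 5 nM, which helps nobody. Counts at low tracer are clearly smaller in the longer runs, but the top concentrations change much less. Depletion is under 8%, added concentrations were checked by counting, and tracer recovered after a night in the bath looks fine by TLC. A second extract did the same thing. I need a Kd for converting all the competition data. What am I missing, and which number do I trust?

Trust 9 nM provisionally. NMS binding to digitonin-solubilized M2 can overshoot early, then fall for hours to a plateau, apparently because sites shift to lower affinity. Your drift fits this, and neither a monoexponential off-rate nor a Hill slope of 1 excludes it. Five half-lives is then too short, and a 15 minute association sees only the rise.

To check your prep, follow binding below, near and above Kd, densely for an hour, then at 3, 6, 9, 15 and 21 hours. A stable, nonzero plateau matching your overnight curve favours redistribution. Choose a time on the plateau at every concentration, probably about 15 hours.

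Continuing loss suggests that unoccupied receptor is inactivating while bound NMS protects it, which also shifts the curve right. Hold extract at 30 °C for 0, 1, 3 and 16 hours, either empty or with saturating tracer, then assay all at the same saturating concentration. Greater loss from the empty tubes points to inactivation. If so, try cholesteryl hemisuccinate, or run both methods at 4 to 10 °C, allowing for much slower equilibration. Measure association at four or five concentrations, checking that the observed rate is linear with concentration, with an intercept near your off-rate.

If the plateau holds, use 9 nM in Cheng-Prusoff for competitions incubated that long. For shorter runs, repeat a few compounds spanning your potency range at the plateau time. If their Ki values shift, rerun the rest or report them as apparent.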